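Screening plant enzymes for herbicide resistance is easier in yeast that cannot grow without them. If the yeast survives treatment, the enzyme is presumably resistant. Unfortunately, herbicides differ in the acidity at which they work, probably owing partly to uptake, and the wrong medium can let a vulnerable enzyme pass.

Plant immunologists can be misled too. The sweetened medium in which Arabidopsis responds to a bacterial alarm signal can mask the same growth slowdown in poppies, possibly because free sugar makes defence affordable. In either field, a negative may only measure how badly the standard conditions suit the subject.

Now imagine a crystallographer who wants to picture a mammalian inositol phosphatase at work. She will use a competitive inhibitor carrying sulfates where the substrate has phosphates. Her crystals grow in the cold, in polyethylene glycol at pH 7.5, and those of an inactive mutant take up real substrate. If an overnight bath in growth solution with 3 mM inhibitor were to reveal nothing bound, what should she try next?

Her substrate complex offers the same false comfort as a responsive Arabidopsis plant, and her inhibitor, like a herbicide, may have its own preferred acidity. Abandoning it could cost her an attainable structure. Here the suspect is binding itself, rather than entry into cells. In another phosphate-removing enzyme, a phytase, 2.5 pH units can change a sulfated mimic's potency about a hundredfold. Acid helps there, but her enzyme might differ.

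She should therefore measure inhibition over a broad pH range, holding substrate constant and going well past the pH of fastest catalysis. If a better value emerges, she should move grown crystals as close to it as they tolerate, in steps if necessary. The new bath needs concentrated buffer and almost as much inhibitor as will dissolve, and the solution that protects the crystals during freezing must retain both at the same pH.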